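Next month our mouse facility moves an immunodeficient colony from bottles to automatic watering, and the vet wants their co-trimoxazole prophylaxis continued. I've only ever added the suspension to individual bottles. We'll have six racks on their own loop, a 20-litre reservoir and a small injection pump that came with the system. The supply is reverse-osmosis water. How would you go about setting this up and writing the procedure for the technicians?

I'd keep the suspension out of the loop, because it settles and fouls valves. Ask the vet for a soluble formulation and target dose, assuming about 4 mL daily per 25 g mouse.

Premix it in the reservoir at drinking strength, since mice may draw too little for accurate injection and trimethoprim may precipitate from concentrated stock. First stand a trial batch in your RO water for the full interval between batches, checking pH and precipitation, and confirm valve compatibility and backflow protection. If it precipitates, use irradiated medicated diet.

The procedure should cover a countersigned recipe, light protection, fresh batches at the label interval, flushing through to each rack's end, daily valve, deposit and consumption checks, and weekly sanitising with cages disconnected.

Start with one rack and assay both drugs at the farthest valve, since trimethoprim might fall short even when the mix looks uniform and sulfamethoxazole is on target. Keep medicated bottles on until both assays pass and the mice use the valves, and monitor weights after removing them.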